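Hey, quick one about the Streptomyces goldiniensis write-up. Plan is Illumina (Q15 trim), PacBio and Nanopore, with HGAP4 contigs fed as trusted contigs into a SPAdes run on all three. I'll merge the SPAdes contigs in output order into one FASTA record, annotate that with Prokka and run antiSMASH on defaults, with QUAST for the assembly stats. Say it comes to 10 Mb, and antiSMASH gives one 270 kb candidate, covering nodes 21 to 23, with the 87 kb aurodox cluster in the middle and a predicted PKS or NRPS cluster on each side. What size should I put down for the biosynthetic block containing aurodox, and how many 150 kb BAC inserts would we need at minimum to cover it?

The 270 kb figure depends on three nodes being neighbours on the chromosome. If a BAC library built around it failed to link the flanking clusters to aurodox, despite good reads and respectable QUAST statistics, the step to revisit would be the merge into one FASTA record. SPAdes numbers and outputs its contigs by decreasing length, so nodes 21, 22 and 23 are consecutive because of their sizes. Concatenating them creates junctions that no read has supported.

Nothing downstream tests those junctions. QUAST without a reference reports size statistics, Prokka annotates the sequence supplied, and antiSMASH groups clusters into a candidate when their neighbourhoods overlap within a record. Merging also removes the contig-edge warnings that would have flagged the problem. Repetitive PKS and NRPS genes often break assemblies, so contigs ending in such genes are particularly easy to fuse into a convincing giant cluster.

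Could the order be right anyway? Streptomyces clusters do sometimes sit side by side, but a 10 Mb assembly with at least 23 contigs offers many possible neighbours and orientations. The chance that length ranking reproduces both true joins is very small. The candidate crosses two artificial junctions and is most likely an artefact.

The size to report is therefore about 87 kb for the aurodox cluster, with its linkage to the other two clusters unestablished. One 150 kb BAC insert is the minimum, provided it is positioned to span the cluster. The two inserts implied by 270 kb have no sound basis. Rerun antiSMASH with the contigs as separate records and confirm that the aurodox cluster lies intact within one, probably node 22. Any larger block should be claimed only if it lies on a single contig or if PacBio or Nanopore reads span the joins with unique sequence on both sides.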